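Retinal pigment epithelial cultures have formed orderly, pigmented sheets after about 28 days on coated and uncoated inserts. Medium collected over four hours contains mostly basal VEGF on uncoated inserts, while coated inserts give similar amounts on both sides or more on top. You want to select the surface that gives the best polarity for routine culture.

Quantify where bestrophin-1 sits before dropping any coating. Stain this membrane marker in cross-sections, divide each side's summed fluorescence by its signal area, and take the basolateral:apical ratio. Anything above one indicates proper orientation. Select the highest mean across donors, treating differences within donor variation as ties to be broken by resistance, morphology and culture success.

Brief VEGF collections can look even or backward on coatings despite correct cell polarity, giving uncoated inserts an undeserved lead. Use those readings only to support the staining result.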